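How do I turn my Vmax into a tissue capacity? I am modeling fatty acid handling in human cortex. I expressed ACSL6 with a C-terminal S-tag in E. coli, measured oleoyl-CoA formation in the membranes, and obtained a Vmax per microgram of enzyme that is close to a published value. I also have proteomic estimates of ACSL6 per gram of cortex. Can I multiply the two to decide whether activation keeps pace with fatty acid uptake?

**Best answer:** Remeasure first, or your model could show a false bottleneck. A short C-terminal tag can leave ACSL6 working but roughly tenfold slower than an N-terminally tagged version. The published value is no reassurance if that enzyme was tagged like yours.

Move the tag to the N-terminus and stop translation at the last native residue. Assay old, new and untagged constructs separately, subtract empty-vector rates, and divide by ACSL6 measured with one anti-ACSL6 antibody. Evidence is limited and labs disagree, so this check matters. If the values differ, multiply using the untagged Vmax, never a fixed correction.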